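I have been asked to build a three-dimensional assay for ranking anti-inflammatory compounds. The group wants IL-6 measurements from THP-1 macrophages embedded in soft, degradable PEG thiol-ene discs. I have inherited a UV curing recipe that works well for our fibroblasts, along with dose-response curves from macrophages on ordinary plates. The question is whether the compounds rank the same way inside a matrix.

My first thought is to harvest our usual macrophages and mix them into the precursor. But a cure that suits fibroblasts tells me little, because tolerance varies even between states of one cell line. THP-1 macrophages can look healthy at harvest and then die after encapsulation, possibly from radical damage, while monocytes tend to cope. Dead cells would leave me little IL-6 to inhibit.

So the cells need to go in as suspension monocytes, at 5 million per mL. Once the discs are cured, I will treat them with 200 nM PMA for 72 hours, wash twice, and move them into PMA-free medium. Only then will I add compounds and stimulus.

I need confocal live/dead counts on days 1, 3, and 7, and I will divide IL-6 by viable cell number. To confirm differentiation, I will compare CD11b and CD68 against untreated discs and our plate-grown macrophages.

Not every lab finds the same dependence on order. Before spending any compounds, I will cast a few discs each way and see which cells survive.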